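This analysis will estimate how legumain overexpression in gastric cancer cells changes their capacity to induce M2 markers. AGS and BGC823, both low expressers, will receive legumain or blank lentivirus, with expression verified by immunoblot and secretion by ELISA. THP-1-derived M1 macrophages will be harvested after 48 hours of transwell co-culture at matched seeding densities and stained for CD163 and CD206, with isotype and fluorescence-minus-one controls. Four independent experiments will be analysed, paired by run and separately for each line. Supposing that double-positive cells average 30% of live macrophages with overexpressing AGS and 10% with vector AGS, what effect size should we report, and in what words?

The obvious reading is that legumain overexpression in AGS raises the proportion of CD163/CD206 double-positive macrophages by 20 percentage points, a threefold increase over vector.

That reading would fail if something other than legumain produced the difference between arms. Lentiviral transduction could alter what the cancer cells secrete, and M1 macrophages can drift towards M2 markers once their polarising stimuli are removed. However, the vector cells are also transduced, and both arms share the macrophage preparation, seeding density and 48-hour incubation, so these influences are already represented in the 10% baseline. The transwell keeps cancer cells out of the stained population, while live-cell gating and the staining controls limit false positives.

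The straightforward reading therefore holds. We will calculate the difference within each run and report the mean with its 95% confidence interval, using the four experiments as replicates and showing all four pairs. The wording will be: “Co-culture with legumain-overexpressing AGS cells increased CD163/CD206 double-positive cells from 10% to 30% of live THP-1-derived macrophages compared with vector controls, an absolute increase of 20 percentage points and three times the control proportion.” BGC823 will receive its own estimate. For AGS, we will conclude that legumain overexpression increases the cells' capacity to induce these M2 markers.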